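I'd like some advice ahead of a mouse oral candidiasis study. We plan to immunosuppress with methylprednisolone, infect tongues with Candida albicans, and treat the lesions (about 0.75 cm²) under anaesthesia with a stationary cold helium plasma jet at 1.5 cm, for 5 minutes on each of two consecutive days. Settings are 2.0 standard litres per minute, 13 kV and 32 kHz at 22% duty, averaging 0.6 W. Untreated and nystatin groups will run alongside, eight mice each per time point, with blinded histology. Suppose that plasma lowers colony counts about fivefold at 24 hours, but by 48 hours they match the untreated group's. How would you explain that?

A cold helium jet kills mainly through short-lived reactive oxygen and nitrogen species. These act near the surface and leave little antifungal activity once the jet is off.

Five minutes on a small tongue raises the question of a burn, but the power is too low. Helium at 2 litres per minute carries roughly 0.03 W per degree, so even if all 0.6 W became heat, room-temperature gas would reach only about 40 °C. Mixing with air and evaporation will leave the tissue cooler than that, so thermal injury is an unlikely explanation.

The likeliest explanation is transient killing followed by regrowth. Plasma removes accessible Candida, while hyphae within the epithelium and cells in unexposed parts of the mouth survive. A fivefold reduction takes only about 2.3 doublings to erase, which is easily achieved in a day in a steroid-treated mouse, especially if untreated counts have plateaued. Your two sessions would therefore have lowered the burden briefly without clearing the infection, and a lasting effect would probably need further sessions or an accompanying antifungal.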